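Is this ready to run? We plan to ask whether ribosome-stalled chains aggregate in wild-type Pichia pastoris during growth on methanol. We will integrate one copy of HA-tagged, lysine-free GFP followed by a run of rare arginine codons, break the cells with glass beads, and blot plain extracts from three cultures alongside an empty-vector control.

Best answer: You are replacing an entire class of residue, and nothing in the plan tests what else that does. One chemical group can serve several ends. When aromatic residues are removed from the protein TDP43 to stop droplet formation, splicing suffers too, because two of them support it independently.

Your substitutions are supposed to prevent ubiquitylation, but they may also leave too little protein to reveal aggregation. You could then report a false negative for Pichia. In budding yeast, lysine-free GFP is poorly abundant, possibly because it misfolds, and stalling it this way yields alanine-threonine tails without detectable aggregates in plain extracts. Whether Pichia does the same needs checking.

So hold off until you have a carrier that tolerates losing its lysines. I would try the Protein A ZZ domain followed by a hammerhead ribozyme, keeping together the pair that gives strong aggregates in budding yeast. Make four versions, with and without lysines and with and without a stop codon before the ribozyme. Proceed if the two stop controls give similar bands.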